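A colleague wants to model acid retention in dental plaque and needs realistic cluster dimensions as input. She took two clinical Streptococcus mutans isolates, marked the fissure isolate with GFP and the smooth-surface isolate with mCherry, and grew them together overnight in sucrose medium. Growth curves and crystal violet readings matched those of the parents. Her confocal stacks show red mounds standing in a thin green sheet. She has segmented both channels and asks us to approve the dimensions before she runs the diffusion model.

These dimensions are not ready to use, because the smooth-surface isolate has been imaged only with mCherry. An mCherry construct can make one clinical isolate aggregate and leave another unchanged, so the model could predict acid pockets in mounds that labeling created. Her controls cannot exclude this, since a sheet and a field of mounds can have the same growth and biomass. I recommend the following work.

1. Complete the set of four strains, so that each isolate has a GFP version and an mCherry version.

2. Grow each alone, beside both unlabeled parents, in at least three independent experiments. This comparison matters most.

3. Apply one spectrally separate counterstain to every sample, include fluorescent dextran to show glucan, and take stacks at five or more sites. Compare lawn versus aggregate form, coverage, aggregate size and thickness.

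4. Discard any strain that consistently differs from its parent by more than replicates vary. The parent settles disagreements, because GFP is not automatically neutral.

5. Choose the pair from those that pass. If only the red smooth-surface strain fails, reverse the present colors. If all pass, grow both reciprocal mixtures and confirm that the mounds follow the isolate. If no pair remains, change the reporter or vector. Never average in a mixture containing an altered strain.

6. Grow the accepted strains alone and mixed 1:1 at the same total inoculum. Measure each isolate's height, volume per area and overlap, checking side views as well as projections. Compare each with the identically labeled strain alone, and give the model dimensions from these stacks.

The mounds may prove real. Evidence for this artifact is sparse and qualitative, and the cause could be another part of the construct, such as its resistance marker. Imaging her own strains will show whether she is affected.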